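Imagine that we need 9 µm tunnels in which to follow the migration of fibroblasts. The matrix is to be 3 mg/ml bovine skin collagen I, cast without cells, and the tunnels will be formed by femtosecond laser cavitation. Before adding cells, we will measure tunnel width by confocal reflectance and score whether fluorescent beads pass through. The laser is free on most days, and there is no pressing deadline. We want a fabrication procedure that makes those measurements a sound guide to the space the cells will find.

Start with what produces the image. Above a threshold dose, the focused pulses create bubbles that push the matrix aside. While a bubble is present, the gap we see may simply be the bubble. What the cells inherit is whatever remains afterwards. It follows that we must measure after the bubbles have cleared.

A usable tunnel thus requires two events: a cavity must form, and it must outlast its bubble. Enough dose secures the first, but does not guarantee the second. In 4 mg/ml rat-tail collagen I, cell-sized channels close on bubble collapse if written just after gelation, and stay open if written 24 hours later, possibly because the network has crosslinked further. Casting and writing together can therefore produce convincing bubbles and no tunnels.

Whether bovine collagen needs the same interval has not been established, so we weigh the costs. Our gel contains no cells to suffer overnight, and the laser is available tomorrow. Waiting costs almost nothing, while writing early might cost the batch. This gives the procedure.

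1. Treat the glass and any PDMS with aminosilane and then glutaraldehyde to resist detachment.
2. Cast the gel, let it set, and hold it under buffer for 24 hours.
3. In a spare gel of that age, raise the dose until cavitation occurs, then adjust it until the remaining lumen measures 9 µm. Repeat at every working depth, since a dose chosen near the surface may give narrower tunnels further down.
4. Write the tunnels and allow the bubbles to vanish.
5. Measure the widths by reflectance and perfuse roughly 0.5 µm beads while there are no cells to obstruct them.

A shorter wait would have to be earned by writing identical lines at the earlier age and at 24 hours, inspecting both equally long after writing, and finding that the earlier ones reliably stay open and carry beads. With no deadline, we have no need of that saving, so we cast one day and write the next.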